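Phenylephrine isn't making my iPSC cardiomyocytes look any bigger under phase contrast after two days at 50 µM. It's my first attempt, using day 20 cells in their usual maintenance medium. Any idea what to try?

Try endothelin-1 at 10 to 100 nM alongside it. Young iPSC cardiomyocytes often respond poorly to phenylephrine because they express little α1A receptor, so a higher dose is unlikely to help.

Use day 30 or older cells if you can, replated at about 20,000 per cm² so they have room to spread. Allow four days for recovery, with the last two serum-free, then treat for 48 hours in serum-free medium, refreshing daily. Adding 100 µM ascorbate to all wells limits phenylephrine oxidation.

A 10 to 20% enlargement is easy to miss under phase contrast, so stain for α-actinin and measure at least 100 cells in each of three wells per condition, including vehicle. Even endothelin can leave area unchanged in these cells while strongly inducing hypertrophic genes, so check NPPB and NPPA by qPCR at 24 hours before deciding that either agonist failed. A rise shows that they responded, though it doesn't prove growth.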